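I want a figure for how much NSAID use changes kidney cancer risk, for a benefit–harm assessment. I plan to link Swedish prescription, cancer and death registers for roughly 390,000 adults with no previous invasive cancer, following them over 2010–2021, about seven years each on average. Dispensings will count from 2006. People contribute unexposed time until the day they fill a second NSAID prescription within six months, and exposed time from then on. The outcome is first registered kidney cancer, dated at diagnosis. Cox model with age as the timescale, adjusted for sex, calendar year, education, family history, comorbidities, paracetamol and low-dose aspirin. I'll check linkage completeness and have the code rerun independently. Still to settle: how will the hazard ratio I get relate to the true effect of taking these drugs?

The obvious reading is that the hazard ratio estimates the drug effect. Exposure is recorded prospectively, its time-varying definition avoids immortal time, and several confounders are covered.

However, kidney tumours can be present for years before diagnosis. Flank, back or bone pain may prompt two NSAID prescriptions, and investigation of unrelated pain may reveal a silent tumour on imaging. Because exposure starts on the day of the second fill, both routes assign existing cancers to the drug.

Is that enough to matter? About 2.7 million person-years should yield roughly 400–550 cases. If, for illustration, 120 would occur in exposed time without any drug effect, just 25 more would raise the ratio to about 1.2. That is as large as the effect I might plausibly be looking for. Neither my covariates nor the linkage and code checks remove it.

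I will therefore lag exposure by two years, keeping that interval out of exposed time, and compare lags of one and five years. I will also estimate hazard ratios by time since starting and by lagged cumulative dose. An early spike that fades would point to existing tumours, while a persistent, dose-related excess would be more compatible with causation.

As planned, the hazard ratio will probably overstate harm, and could show harm where none exists. The benefit–harm assessment should use the lagged estimate and its interval, recognising that it remains observational.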